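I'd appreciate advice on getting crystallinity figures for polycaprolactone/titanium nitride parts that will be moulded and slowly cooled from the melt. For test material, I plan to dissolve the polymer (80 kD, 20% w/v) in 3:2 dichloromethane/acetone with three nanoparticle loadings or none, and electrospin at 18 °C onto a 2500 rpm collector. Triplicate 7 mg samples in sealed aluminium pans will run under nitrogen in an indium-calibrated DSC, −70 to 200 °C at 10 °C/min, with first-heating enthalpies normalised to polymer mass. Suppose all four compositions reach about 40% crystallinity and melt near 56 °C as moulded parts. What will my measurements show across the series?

Your measurements will describe the electrospun mats, and they will not reliably reproduce the 40% and 56 °C of the moulded parts. I would expect higher values, very roughly 45 to 60% and 57 to 62 °C, possibly with differences between loadings that the parts do not have. The size and direction of any such trend cannot be predicted.

The reason is that the first heating melts the crystals formed during spinning and storage. Jet stretching and the rotating collector align the chains while the solvent evaporates, and polycaprolactone continues to crystallise at room temperature, far above its glass transition near −60 °C. Titanium nitride can also change the solution's conductivity and viscosity, so each loading may be drawn differently, and the unfilled control cannot cancel that out. Any residual solvent could lower or broaden the melting peak. Calibration and triplicates will only make these mat values more dependable.

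The remedy is to add a cooling step and a second heating. Dry the mats under vacuum, melt them in the DSC and hold for about five minutes to erase their history. Cool at a rate close to that of your mould, then reheat at 10 °C/min. Divide that enthalpy, per gram of polymer, by about 139.5 J/g. With matched cooling, all four should give roughly 56 J/g, or 40%, and melt near 56 °C. Once you have a moulded part, a first heating of a slice gives its value directly.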